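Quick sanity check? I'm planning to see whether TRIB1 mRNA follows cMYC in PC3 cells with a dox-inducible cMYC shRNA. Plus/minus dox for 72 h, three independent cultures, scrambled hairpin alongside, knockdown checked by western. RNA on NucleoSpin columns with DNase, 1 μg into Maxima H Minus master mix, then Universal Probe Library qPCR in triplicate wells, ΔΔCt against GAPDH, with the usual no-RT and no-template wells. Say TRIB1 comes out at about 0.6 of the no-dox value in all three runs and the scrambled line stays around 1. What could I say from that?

The step I'd look at hardest is the division by GAPDH, because MYC drives glycolytic genes and your reference could move with the knockdown. To turn an unchanged TRIB1 into 0.6, though, GAPDH would have to rise about 1.7-fold, or roughly 0.7 cycles. Losing MYC should, if anything, lower it, which would understate the TRIB1 drop. MYC-depleted cells also tend to contain less RNA, so 1 μg may represent more cells, but that cancels in the ratio, as do column and reverse transcription losses shared by both transcripts. DNase and the no-RT wells cover genomic DNA.

Further upstream, the fall could come from something other than MYC loss. Dox can affect mitochondria and growth, but the scrambled line staying near 1 with dox argues against that, and against a general effect of hairpin induction. A sequence-specific off-target effect remains possible with one hairpin, although it is the less likely explanation. A second hairpin or an shRNA-resistant MYC rescue would settle it.

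Provided the western confirms knockdown, you could say that inducing cMYC knockdown for 72 hours reproducibly lowers TRIB1 mRNA by about 40% relative to GAPDH in PC3 cells, with no change in the scrambled control. So yes, TRIB1 follows cMYC here, which supports cMYC helping to maintain its expression. Since you are measuring transcript abundance after three days, this leaves open whether MYC acts directly on the TRIB1 gene or through something downstream, such as slower proliferation.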